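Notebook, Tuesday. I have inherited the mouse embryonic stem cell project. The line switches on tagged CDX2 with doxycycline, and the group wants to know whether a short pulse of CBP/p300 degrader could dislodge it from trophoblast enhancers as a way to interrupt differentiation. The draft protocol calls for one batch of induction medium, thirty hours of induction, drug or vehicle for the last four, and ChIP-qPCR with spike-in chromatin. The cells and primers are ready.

What will my qPCR actually reflect? It depends on both how well CDX2 binds and how much is present. Sharing medium only fixes the doxycycline concentration. I would have guessed that losing a coactivator lowers transgene expression, but it can raise it, even in a short pulse. I could then see steady enrichment and wrongly tell everyone that the drug does nothing to binding. The spike-in tracks technical recovery, so it would not warn me.

That rise is known from one cell line, and I can't assume its size or borrow a dose. My first job is therefore a thirty-hour rehearsal with a quantitative blot for nuclear tagged CDX2.

If the lanes differ, I'll make a doxycycline dilution series for the drug arm and use whichever dose reproduces the vehicle band, preferably near natural trophoblast levels. Dividing enrichment by the band would be quicker, but saturation or cooperativity would spoil that.

On ChIP day I'll set aside cells to confirm equal CDX2 and coactivator loss. Only then will I take steady enrichment to mean that the pulse leaves CDX2 binding largely intact.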